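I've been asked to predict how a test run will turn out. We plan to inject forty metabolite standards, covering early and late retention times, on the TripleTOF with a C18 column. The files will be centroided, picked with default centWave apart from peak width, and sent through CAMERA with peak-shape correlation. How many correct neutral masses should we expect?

My first thought is nearly forty, but that trusts a numerical cutoff nobody chose for these data. A threshold that suits strong examples will reject a whole class of weaker, real ones. I remember that FTMap, which scores drug pockets by counting clusters of simulated probes, has a cutoff from soluble proteins that rejects many real receptor pockets, probably in part because other sites draw the probes away.

Our low scorers will be adducts and fragments. Since CAMERA needs two related ions, losing them costs us the mass even when the compound is detected. I should expect nearly all the protonated ions, but perhaps only half with a companion, and so twenty masses or fewer. That size rests on thin evidence. We could easily blame the annotator.

The cutoff in question is `prefilter = c(3, 100)`, which requires three scans of at least 100 and can discard most companions in centroided TripleTOF data. I'll start at `c(0, 0)` instead. Before processing, I'll write down each standard's companions from the raw spectra, paying attention to early eluters. Then I'll try `groupFWHM` with and without `groupCorr`, since true adducts can differ in shape, and keep the strictest settings that leave those ions detected and together.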